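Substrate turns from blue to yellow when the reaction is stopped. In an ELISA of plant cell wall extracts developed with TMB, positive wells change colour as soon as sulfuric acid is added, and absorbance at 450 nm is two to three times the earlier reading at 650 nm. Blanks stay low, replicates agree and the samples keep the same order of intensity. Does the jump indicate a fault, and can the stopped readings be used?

No, the jump is normal, and the stopped readings are the ones to use. HRP oxidises TMB to a blue product that absorbs near 650 nm. Acid stops the enzyme and converts this to a yellow form that absorbs more strongly at 450 nm, so a two- to threefold rise is expected. Your low blanks, agreeing replicates and unchanged sample order all fit a healthy assay.

The main thing to check is that the strongest wells remain within the linear range of your reader, often up to an absorbance of about 2 to 3, and within your standard curve if you run one. Repeat any that exceed this at a greater dilution.

For consistent results on the next plates:

- Stop when the strongest wells reach about 0.5 to 0.7 at 650 nm, which should give roughly 1 to 2 at 450 nm.
- Add the acid in the same order and at the same pace as the TMB, so every well develops for the same time. An equal volume of 0.5 to 1 M sulfuric acid is typical.
- Tap or shake gently until the wells are uniformly yellow. Green means that mixing is incomplete.
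- Read within about 15 to 30 minutes, because the yellow slowly fades. Very strong wells can form a dark precipitate and read falsely low.
- Subtract the blank and, if available, a reference reading at 570 to 650 nm to correct for marks on the plastic.

Keep stopped and unstopped values separate in your analysis, and include a common standard on each plate to compare runs.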